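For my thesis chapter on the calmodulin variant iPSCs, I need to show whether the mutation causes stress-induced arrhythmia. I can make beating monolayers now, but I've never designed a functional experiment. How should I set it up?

Compare the variant with its isogenic control at baseline and under adrenergic stress, using calcium imaging as the main readout. Calmodulin variants can cause CPVT-like calcium release or long QT, so add voltage dye or multielectrode recordings if you can.

1. Use age-matched monolayers at day 30 or later, from at least three differentiations and ideally two clones per genotype. Start with six wells per condition per batch.
2. Load with 2 µM Cal-520 AM for 30 to 45 minutes. Record in Tyrode's with 1.8 mM calcium at 37°C, at 50 frames per second or faster, keeping illumination low.
3. Record a minute of spontaneous beating. Pace for 30 seconds each at 1 and 2 Hz, where capture allows, following each train with a 30 second pause to reveal spontaneous release.
4. Add 100 nM fresh isoprenaline or vehicle, wait five minutes and repeat.
5. Score blind, with the fraction of wells showing predefined abnormal events as your primary outcome. Test whether isoprenaline increases this more in the variant, accounting for batch.

Pilot one batch first, including 30 to 100 nM E-4031 to confirm that you can detect arrhythmia. If the variant monolayers stay regular, try sparse cells, since coupled neighbours suppress abnormal beats. If those stay regular too, report no arrhythmia under isoprenaline, which leaves triggering by sympathetic nerves untested.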